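To sequence RNA from single nuclei, one must first free them from tissue, usually with detergent. In frozen shrimp digestive gland, thawing in buffer has already done this. The customary detergent can then ruin the preparation, probably by attacking the exposed nuclei.

Making the cyclic peptide lactazole requires an enzyme to remove water from selected sites. If it runs to completion before the ring-closing enzyme is added, one water too many is lost, probably because a slow site has time to react. In both cases, a treatment meant to be thorough alters something that should have survived.

Exercise

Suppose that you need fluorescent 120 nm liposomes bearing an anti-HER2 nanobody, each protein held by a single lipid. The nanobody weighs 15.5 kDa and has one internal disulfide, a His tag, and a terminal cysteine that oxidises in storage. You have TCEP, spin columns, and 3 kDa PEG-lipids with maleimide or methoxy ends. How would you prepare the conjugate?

Solution

The reducing step must act at one site and spare a similar one. Such selectivity is often a matter of speed, and fades as treatment is prolonged. The terminal cysteine, like the shrimp nuclei, is quickly freed, while the internal disulfide resembles lactazole's slow site.

Although buried, that bond can apparently open in 200-fold TCEP within 15 minutes at room temperature. Liposomes with 8 mol% maleimide can then yield a product near 25 kDa, consistent with three anchors, which passes for successful coupling.

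Unlike the detergent, TCEP is needed, so limit the exposure. Use 200-fold for 5 minutes at room temperature, or 15 on ice, and desalt at once. Couple at pH 7.4 to liposomes with 4 mol% of each PEG-lipid, since 1–2% maleimide can leave over half the protein unattached. Nanobodies differ, so compare conditions by SDS-PAGE before dialysis, choosing one with a strong 18.5 kDa band and little free protein.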